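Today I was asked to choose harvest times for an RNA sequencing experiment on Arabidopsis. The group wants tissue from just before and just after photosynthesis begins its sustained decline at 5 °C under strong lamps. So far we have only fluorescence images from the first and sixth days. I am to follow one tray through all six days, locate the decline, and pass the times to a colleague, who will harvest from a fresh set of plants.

My timings have to hold for plants that have never been imaged. I'd like a point every quarter hour, but saturating pulses more frequent than hourly can apparently inhibit chilled Arabidopsis quite badly, despite contributing hardly any light. If I hasten the decline myself, both harvests could land before it starts in my colleague's plants.

So I'll use 60-minute spacing. After stepping up the light, a day of acclimation and a warm baseline day, I'll cool the tray and track ΦPSII = (Fm′ − F′)/Fm′, plus predawn Fv/Fm. I don't need quenching components, so I can skip daytime darkness. If they're requested later, I'll allow just two minutes, as longer spells may provoke stress responses.

Nobody has pinned down the safe interval, and the warning rests on little evidence. I therefore want companion plants under identical conditions, pulsed only before dawn until a single closing ΦPSII reading. If my tray has lower daily Fv/Fm or final ΦPSII than they do, I'll repeat with wider spacing before recommending any harvest times.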